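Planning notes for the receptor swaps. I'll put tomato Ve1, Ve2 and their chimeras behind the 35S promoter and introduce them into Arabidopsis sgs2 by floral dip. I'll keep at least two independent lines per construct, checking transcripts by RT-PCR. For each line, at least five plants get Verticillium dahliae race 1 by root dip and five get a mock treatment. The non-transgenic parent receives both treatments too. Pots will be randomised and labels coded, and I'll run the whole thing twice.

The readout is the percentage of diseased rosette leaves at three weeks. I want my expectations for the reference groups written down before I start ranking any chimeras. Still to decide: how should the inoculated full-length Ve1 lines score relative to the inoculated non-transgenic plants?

Let's follow a plant through the experiment. We uproot it, dip it and replant it, and the fungus enters the roots and heads for the xylem. Race 1 secretes Ave1. The parent has no Ve1 to detect it, whereas a 35S line already carries the receptor, and Arabidopsis supplies the partner kinases it needs, including SOBIR1 and BAK1. Defence starts early and limits colonisation over the next three weeks.

Could sgs2 be too weakened to support that response? Its silencing defect does increase susceptibility to Verticillium, but to erase our contrast it would have to disable receptor-triggered defence almost entirely. That signalling machinery is still present. Meanwhile, the mutation helps keep the transgene expressed, and a susceptible parent gives us more disease to reduce. Transplanting may yellow a few leaves, but the mocks will show that small background.

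We should write down that inoculated Ve1 lines will have a clearly lower percentage of diseased rosette leaves than inoculated non-transgenic plants. They should approach the mocks, though not necessarily reach zero, while Ve2 lines should resemble the susceptible parent.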